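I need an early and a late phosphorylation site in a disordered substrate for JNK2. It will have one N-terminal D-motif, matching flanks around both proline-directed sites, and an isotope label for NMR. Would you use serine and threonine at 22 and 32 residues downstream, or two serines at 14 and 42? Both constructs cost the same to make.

Your second design asks length of tether alone to separate two reactions. That is a weak control whenever a mobile chain presents both targets readily and their own reactivity sets the rates. Your two serines would be chemically alike, so they might fill nearly together despite the wide gap, leaving no useful interval between early and late.

I would start with serine and threonine. With the related kinase JNK1, moving a site within about 13 to 43 residues downstream changes little. Order comes mainly from the flanks and from serine reacting faster than threonine, while position matters chiefly because upstream sites are strongly suppressed. Even for JNK1, labs' results are mixed, so treat this as a suspicion for JNK2.

To settle it, measure that construct alongside three variants: one with only the acceptors exchanged, one with the D-motif moved eight residues closer, and one with the whole segments swapped. Fit each site to p(t) = 1 − exp(−kt). If JNK2 behaves similarly, the serine should lead throughout. Adopt the design only if the measured k_fast/k_slow is large enough, remembering that about 10 is needed to hold the late site near 20% when the early one reaches 90%.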